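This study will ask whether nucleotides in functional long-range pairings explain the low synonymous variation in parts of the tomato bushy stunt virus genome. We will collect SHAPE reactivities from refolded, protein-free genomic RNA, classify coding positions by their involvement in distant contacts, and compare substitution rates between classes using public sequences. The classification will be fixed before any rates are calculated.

Classification from SHAPE-directed models alone would put functional sites in the background class. Even with suboptimals, these models miss some of this RNA's distant pairings, partly because the refolded sample largely lacks them. We will therefore take long-range helices from the optimal restrained and unrestrained folds, run with otherwise matching settings and unlimited span. All candidates, including reactive or alternatively paired ones, will undergo disruptive and compensatory mutation. Because recovery is partial, the remaining positions will be labeled "unassigned". The primary analysis will compare sites in mutationally rescued pairings with those unassigned positions.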